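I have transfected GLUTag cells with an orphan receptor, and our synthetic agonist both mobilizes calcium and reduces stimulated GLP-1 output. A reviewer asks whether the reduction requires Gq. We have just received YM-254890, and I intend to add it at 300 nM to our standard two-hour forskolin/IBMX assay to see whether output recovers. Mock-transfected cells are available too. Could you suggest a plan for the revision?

Replace forskolin/IBMX with 300 nM PMA, the phorbol ester that activates protein kinase C downstream of Gq. YM lowers forskolin/IBMX-driven output even without your receptor, so a real recovery could be cancelled by the drug's own suppression. Dropping to 100 nM will not cure this. PMA gives roughly fourfold stimulation over two hours in 1 mM glucose, with no detectable loss under YM.

Next, make sure your agonist still inhibits, because inhibition against PMA can be modest. If it vanishes, pilot 50 mM KCl, which is less well validated. A finding obtainable only with forskolin/IBMX needs genetic confirmation.

Titrate YM from about 100 nM, applied 15–30 minutes ahead, to the lowest dose that almost fully blocks agonist-evoked calcium. Calcium responses to 15 mM KCl should survive.

Then give transfected and mock cells buffer, PMA, or PMA with agonist, each with vehicle or YM. Once you have verified that YM spares PMA alone, compute 100 × (PMA with agonist / PMA alone − 1) for each pretreatment. Inhibition that reproducibly weakens under YM implicates Gq.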